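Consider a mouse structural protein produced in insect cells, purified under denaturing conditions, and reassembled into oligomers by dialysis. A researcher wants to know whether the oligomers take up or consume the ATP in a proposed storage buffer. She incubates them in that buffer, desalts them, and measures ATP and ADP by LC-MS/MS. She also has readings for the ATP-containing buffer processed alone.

Begin with the possible sources of either nucleotide. Let b be the moles contributed by reagents and c the moles from added ATP that slip through separation. Let h be the amount per monomer inherited from the cells, and g the net amount gained. With n or m moles of recovered monomer, four incubations give:

Buffer without ATP: W = b.

Buffer with ATP: X = b + c.

Protein without ATP: Y = b + mh.

Protein with ATP: Z = b + c + n(h + g).

The usual subtraction, (Z − X)/n, therefore equals h + g. Calling it uptake assumes h is zero, yet host nucleotide can withstand denaturation and dialysis. Only protein never given ATP supplies h:

**h = (Y − W)/m, so g = (Z − X)/n − (Y − W)/m.**

Probably h is small, but too little is known to predict it. Extract each fresh preparation, then replicate all four incubations, reserving unseparated aliquots from time zero onward. Desalt identically, measure n and m, and extract with 80% methanol containing labeled standards.

The equations require true amounts. Calibrate in demonstrably nucleotide-free matrix, or use standard addition in protein extract. Precede W and Y with solvent injections, and separate the nucleotides chromatographically so that fragmented ATP is not read as ADP.

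Report h + g, h, and g, accepting uptake only beyond replicate uncertainty. Negligible h drops out. With substantial h, exchange can occur without changing g, so trace it using ATP labeled unlike the standards. Dissociation makes occupancies lower bounds and, if rapid, demands an equilibrium method.

ADP formation rates in the reserved aliquots add similarly:

Turnover = (rate Z − rate X − rate Y)/monomer concentration.

Test this against phosphate release, mock-purified material, and active-site mutants, each with its own baseline. Neither mutation nor EDTA guarantees a zero rate.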